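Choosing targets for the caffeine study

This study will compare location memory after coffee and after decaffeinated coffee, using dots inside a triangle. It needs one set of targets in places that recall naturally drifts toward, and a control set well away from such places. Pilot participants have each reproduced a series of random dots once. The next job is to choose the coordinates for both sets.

Most people would fit a few prototypes and put controls between them. Even prototypes at the vertices can miss attractors, leaving controls inside one.

1. Relay 500 random dots through about 20 people each, every response becoming the next target, until the distribution steadies. Repetition exposes weak biases.
2. Use the study's viewing time, because exposure changes the map.
3. Smooth the endpoints with Gaussians 0.025 of image size wide, since a density preserves graded structure along edges.
4. Pick targets from peaks and troughs that persist across widths and split halves, because smoothing and sampling alter the count.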